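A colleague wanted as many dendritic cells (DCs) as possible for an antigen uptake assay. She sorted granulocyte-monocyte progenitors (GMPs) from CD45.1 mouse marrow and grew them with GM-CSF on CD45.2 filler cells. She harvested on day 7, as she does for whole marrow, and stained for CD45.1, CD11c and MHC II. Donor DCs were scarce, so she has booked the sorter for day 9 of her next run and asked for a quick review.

Two extra days will not be enough. The one-week routine suits monocyte-dendritic cell progenitors, whose DCs peak by about day 7. GMP-derived MHC II-high DCs peak after the second week and are mainly CD32b-positive, so her culture was probably just young. She should plan three weeks, replace half the GM-CSF medium every three to four days, and provisionally sort on days 16–21. Because this timing comes from one laboratory, she should count live donor DCs in replicate wells on days 7, 14, 17 and 21, then adopt the day with the most.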